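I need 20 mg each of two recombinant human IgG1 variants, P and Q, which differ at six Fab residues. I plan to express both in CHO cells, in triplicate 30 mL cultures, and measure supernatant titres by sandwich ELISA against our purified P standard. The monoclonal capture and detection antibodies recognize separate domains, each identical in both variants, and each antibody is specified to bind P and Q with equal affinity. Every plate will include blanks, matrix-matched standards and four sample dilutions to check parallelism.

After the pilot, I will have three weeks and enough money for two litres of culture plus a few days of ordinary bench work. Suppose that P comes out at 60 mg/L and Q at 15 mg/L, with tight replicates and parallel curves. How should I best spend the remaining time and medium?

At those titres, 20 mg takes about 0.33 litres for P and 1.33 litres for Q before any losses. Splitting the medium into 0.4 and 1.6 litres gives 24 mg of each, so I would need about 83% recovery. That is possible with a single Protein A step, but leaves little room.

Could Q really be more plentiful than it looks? The equal affinities describe each antibody binding on its own, whereas the ELISA needs the detector to bind a molecule that is already captured. The substitutions might alter shape or access in that state. If Q gave a constant fraction of P's response, its curves would still be parallel and its replicates tight. With only a P standard, I risk mistaking weaker detection for lower expression.

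The pilot supernatants can settle this without using more medium. I will purify equal volumes of each on Protein A and measure the protein by absorbance at 280 nm, checking the flowthrough on a stained gel so that poor capture does not mislead me. The full 90 mL should hold about 5.4 mg of P, and only 1.35 mg of Q if the reading is right.

I will divide the medium after that day or two of work. Similar yields would mean about a litre each, with purified Q as its own standard from then on. Only a confirmed fourfold gap would justify giving Q 1.6 litres.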